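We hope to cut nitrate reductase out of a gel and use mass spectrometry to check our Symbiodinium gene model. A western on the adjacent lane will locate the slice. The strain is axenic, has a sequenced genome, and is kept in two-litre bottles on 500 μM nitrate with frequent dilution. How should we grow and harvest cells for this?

Bacterial nitrate reductases would ordinarily be a concern, but an axenic strain removes it.

Your job depends on the stock of an enzyme, whereas healthy growth only tells you about the flow through it. The two can be far apart, as a small stock may support a constant flow indefinitely. This is the probable, though untested, reason that Symbiodinium kept on nitrate shows little or no nitrate reductase on a western. Harvest your bottles as they stand and you may have no band to guide the blade, then too few peptides, and finally unwarranted doubts about the gene model.

Such a blank is compatible with both a working blot and active nitrate assimilation. To get plenty of the protein, catch the cells just after a shortage ends. Give three exponential cultures four days in nitrogen-free medium and keep a sample of each. Then supply 500 μM nitrate as the only nitrogen source, with light at about 150 μmol photons per square metre per second, because darkness weakens induction. Harvest at three and six hours and extract without delay. Blot these beside the starved samples, and cut near 110 kDa from whichever harvest shows the greatest rise.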